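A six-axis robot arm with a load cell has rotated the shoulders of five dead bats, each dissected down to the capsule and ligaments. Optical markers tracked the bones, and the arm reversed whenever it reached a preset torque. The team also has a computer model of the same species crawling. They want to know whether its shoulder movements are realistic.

Every boundary point in such data records where one dead individual's joint stopped under one chosen load and mounting. The procedure follows from that fact, whether a hand or a robot moved the bone.

Along one direction, write the recorded limit as Lᵢ = μ + eᵢ − b. Here μ is the average living limit, eᵢ is individual variation, and b is the net shortfall due to preparation and testing. Removing muscle lowers b, while cautious loading or immobilising normally mobile bones can raise it. Nothing guarantees that Lᵢ exceeds what a living bat uses.

First suppose b is zero. Any of n + 1 individuals is equally likely to rank highest, so a newcomer exceeds n others with probability 1/(n + 1), here one in six. The pooled maximum is therefore no ceiling. Tabulate each shoulder's endpoints and excursions separately, including the other two rotations at each endpoint.

Next, put the excess and the variation on one scale. For model rotation matrix A, minimise θ = arccos((trace(AᵀB) − 1)/2) over sampled matrices B, which avoids Euler-angle distortion. Compare this with how far each shoulder reaches beyond the other four.

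A shared b cancels in that comparison. Hence you must also examine coverage and reversal torque near the disputed pose, raise the torque if specimens tolerate it, and discard trials that loosen or tear tissue. Report simulations under both recorded and widened limits.

Most importantly, only living data bypass b. Compare the entire crawling cycle with live bone poses, preferably from biplanar X-ray video.

In small, delicate joints, real movement may overshoot by around 20° while specimens differ by 40° or so. Those magnitudes are weakly established and need checking in bats. An excess comparable to your specimens' variation leaves the crawl possible but unconfirmed. Overlapping bones, dislocation, or an excess far beyond plausible variation justifies rejection.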